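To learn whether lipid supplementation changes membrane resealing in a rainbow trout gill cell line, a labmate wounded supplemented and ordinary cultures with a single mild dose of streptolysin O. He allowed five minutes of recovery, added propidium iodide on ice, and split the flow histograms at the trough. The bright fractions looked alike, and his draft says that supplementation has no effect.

That conclusion is premature. Incomplete resealing can brighten the dim population without pushing it past the trough, and an easy challenge lets slow cells finish. He should titrate the toxin, stop recovery on ice after one to two minutes, and then stain. At every dose, he should count cells above one fixed boundary, the 99th percentile of viable no-toxin cells, after checking both cultures' baselines. Evidence from other laboratories is inconsistent, and trout cells may need different timing, so he should check with overlays, a five-minute comparison and imaging.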